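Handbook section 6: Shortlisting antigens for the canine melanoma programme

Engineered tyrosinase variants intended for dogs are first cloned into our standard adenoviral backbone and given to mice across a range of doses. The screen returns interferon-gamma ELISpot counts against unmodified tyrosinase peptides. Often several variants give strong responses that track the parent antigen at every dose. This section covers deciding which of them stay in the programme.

1. Record these variants as unresolved. Strong vectors can mask an improvement even when diluted, perhaps because each remaining transduced cell still produces plenty of antigen. Evidence for this is limited, so check it for tyrosinase as follows.
2. Pilot the parent as mRNA in lipid nanoparticles, starting with 1.5 µg intramuscularly for both prime and boost. Adjust until counts are above background but clearly under adenoviral counts, so that an improvement has room to show.
3. Run every unresolved variant beside the parent in that format. This step matters most, because further vector dilution may only repeat the tie. Begin with ten mice per group, adding more for noisy responses or multiple comparisons.
4. Calculate variant-to-parent ratios and confidence intervals for each platform separately, because pooling could bury a gain.
5. Retain reproducible winners that fold correctly and are no worse in the intended vector. Remove a variant when the mRNA interval also rules out a worthwhile benefit.
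6. Test finalists in the final formulation, since better mouse counts do not establish tumour control in dogs.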